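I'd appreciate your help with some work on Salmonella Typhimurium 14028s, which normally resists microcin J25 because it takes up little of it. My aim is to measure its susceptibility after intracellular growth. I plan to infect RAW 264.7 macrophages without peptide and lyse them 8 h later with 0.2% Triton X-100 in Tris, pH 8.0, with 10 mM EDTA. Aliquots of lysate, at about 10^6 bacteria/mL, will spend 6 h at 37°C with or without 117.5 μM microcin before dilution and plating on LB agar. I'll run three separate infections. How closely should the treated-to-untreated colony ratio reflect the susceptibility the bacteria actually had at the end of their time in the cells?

Let's follow a bacterium out of the macrophage. Its resistance depends on keeping microcin outside the outer membrane, so we need that barrier to stay as it was inside the cell.

We might first suspect the Triton. But intact Salmonella tolerates 0.2% Triton well, because tightly packed lipopolysaccharide excludes detergent, so alone it should contribute little.

Now we add 10 mM EDTA in Tris at pH 8, a classic recipe for permeabilising the outer membrane. EDTA strips the magnesium and calcium that bridge lipopolysaccharide molecules, Tris assists, and Triton can then attack the exposed patches. Roughly 1 mM EDTA is often enough, and the lysate supplies far too little divalent cation to neutralise ours. We then hold the bacteria in this mixture for six hours with abundant peptide, which can bypass its poor FhuA uptake route.

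Does the untreated aliquot rescue us? It corrects for killing by the buffer alone, but not for the buffer letting peptide in. Three infections would simply repeat that bias.

So we should expect the ratio to reflect the original susceptibility poorly, most likely overstating it, even if the macrophages changed nothing. Instead, we should lyse briefly with Triton in saline without EDTA, wash the bacteria promptly, and challenge them in a defined medium containing magnesium. We should sample early too, since the intracellular state may fade over six hours. Broth-grown bacteria taken through identical steps with uninfected macrophage lysate should remain resistant, and only then can we credit extra killing to intracellular growth.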